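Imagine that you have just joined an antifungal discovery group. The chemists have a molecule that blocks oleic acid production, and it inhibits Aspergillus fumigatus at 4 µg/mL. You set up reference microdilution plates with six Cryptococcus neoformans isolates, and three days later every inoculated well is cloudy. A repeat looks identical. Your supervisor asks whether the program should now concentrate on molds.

A cryptococcal MIC can depend on the gas above the plate. Tissue contains roughly 5% carbon dioxide, which alters this yeast's membranes, while your incubator supplied almost none. A molecule like yours may therefore work only under conditions you never tested. Before answering, prepare matching plates from one inoculum, and incubate one in air and one in 5% CO2, both for three days at 35°C. Provided the controls grow well, keep the species if the CO2 MIC comes near the mold's. Set it aside if both plates show no activity.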